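L-glucose goes onto worm plates at about 40 mM, matching the ordinary glucose it controls for. Worms can't metabolise it, yet it can provoke the same response. Without water and sorbitol plates, it would be easy to blame osmolarity and miss a real effect.

I read something similar about flies. A disabled version of a protein that blocks synaptic release can nudge neuronal branching, perhaps because it isn't wholly disabled, and so obscure a subtle effect of the working version. Neither control is as idle as its label implies.

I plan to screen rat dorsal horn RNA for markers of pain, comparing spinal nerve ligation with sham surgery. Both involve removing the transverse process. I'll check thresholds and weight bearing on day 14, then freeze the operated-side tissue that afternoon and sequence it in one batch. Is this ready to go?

My sole reference has also had something substantial done to it, and changes common to both arms disappear. If the sham is my L-glucose, I might lose the very pain transcripts I want, though that masking is unproven.

What can happen is that day-14 shams pass both my checks while that paw stays hyperalgesic. Other labs' findings are mixed, so I need my own answer.

I'll add naive rats for behaviour and tissue. Before surgery and before harvest, I'll rate response intensity from 0 to 4, with five applications per filament up to 100 g. Keeping each paw's preoperative threshold as the lower limit, I'll compare the change in curve area between sham and naive rats.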